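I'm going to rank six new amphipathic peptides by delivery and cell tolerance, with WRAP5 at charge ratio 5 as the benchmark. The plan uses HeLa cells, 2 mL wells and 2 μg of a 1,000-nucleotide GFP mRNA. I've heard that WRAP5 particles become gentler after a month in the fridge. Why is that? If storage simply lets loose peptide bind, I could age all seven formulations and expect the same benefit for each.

Nobody knows why. At my dose, fresh WRAP5 particles release about 20% or more of the cells' lactate dehydrogenase (LDH), whereas those kept mixed at 4 °C for 30 or 90 days release very little and still express. Free peptide might become bound, particles might stick or settle and merely lower the dose, or runs might just differ. That gives me no grounds for aging new peptides. I'd adopt an aged formulation only if it proved nontoxic and out-expressed fresh 1 μg on a shared plate, in two batches. I'll rank everything fresh at 1 μg, where WRAP5 is nontoxic, measuring LDH for each.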